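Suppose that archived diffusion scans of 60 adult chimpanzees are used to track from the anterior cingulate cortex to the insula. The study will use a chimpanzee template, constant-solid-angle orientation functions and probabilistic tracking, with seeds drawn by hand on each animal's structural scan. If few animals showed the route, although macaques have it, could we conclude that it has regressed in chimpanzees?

Misplaced seeds are an obvious concern, but these follow each animal's own anatomy. The harder problem is that absence is being inferred where a faint signal must compete with a powerful one. Any detector that favors the larger component can report nothing of the smaller, even when it is intact.

In humans, the cingulum, forceps minor and anterior thalamic radiation overwhelm the lateral orientations leading to the insula and ventrolateral prefrontal cortex. Chimpanzees have these bundles too, so we should suspect a false negative, although macaque tractography does find the route. Larger crossing bundles could be mistaken for an evolutionary loss.

Inspect the intervening orientations first. If they point mainly anterior–posteriorly, try the correction that can recover the human pathways. Align the animals, calculate the across-animal standard deviation for each voxel and direction in the crossing white matter, and divide the native amplitudes by it. Retrack with the same settings. A real recovery should follow the extreme capsule, as in macaque tracing, without raising all frontal targets equally. The correction is untested in chimpanzees and with multi-tissue deconvolution, so report both results and treat continued absence as inconclusive.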